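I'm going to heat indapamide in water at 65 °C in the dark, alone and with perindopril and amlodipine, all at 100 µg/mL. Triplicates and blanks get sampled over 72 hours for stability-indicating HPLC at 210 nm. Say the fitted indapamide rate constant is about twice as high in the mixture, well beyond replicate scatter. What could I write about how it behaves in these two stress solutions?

The comparison holds indapamide concentration, temperature and light constant, and a stability-indicating method should separate the parent from the other drugs and their products. A twofold difference well beyond scatter therefore reflects a real difference between the solutions, provided the same kinetic model fits both.

One possible concern is that the 1:1:1 mass ratio is arbitrary. Other proportions could give different rates or impurities, which would matter for a prediction about tablets or other mixtures. However, the statement sought concerns only these two solutions, so even a strong dependence on ratio would leave it intact. Stating the concentrations is sufficient.

Another consideration is that the water is unbuffered. Perindopril and amlodipine, usually supplied as salts, may shift the pH, and a modest shift could plausibly double a hydrolysis rate. That would be an explanation for the faster loss, and the observation would still hold. Recording the salt forms and pH is useful, while a pH-matched comparison is needed only to argue for a direct interaction between the drugs.

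A suitable statement would be: "In water at 65 °C in the dark over 72 hours, indapamide (100 µg/mL) degraded with an apparent rate constant approximately twice as high in the presence of perindopril and amlodipine (100 µg/mL each) as when heated alone. Indapamide was therefore less stable in the mixture under these conditions; the mechanism was not determined." Both constants should accompany it and, if the fits are first order, the half-life can be described as approximately halved.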